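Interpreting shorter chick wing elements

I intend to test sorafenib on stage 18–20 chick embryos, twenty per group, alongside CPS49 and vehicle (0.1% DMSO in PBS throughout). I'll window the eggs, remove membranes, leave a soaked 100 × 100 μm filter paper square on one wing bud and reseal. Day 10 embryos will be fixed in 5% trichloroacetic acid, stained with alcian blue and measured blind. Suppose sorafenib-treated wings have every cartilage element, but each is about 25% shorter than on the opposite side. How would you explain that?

If this result were to mislead you despite normal controls, I would first look at the paper, which could injure or obstruct the bud. However, a 100 μm square is small beside a bud several hundred micrometres or more across, and it would have to cost every element a quarter of its length. Your vehicle embryos get the same paper, solvent and membrane removal, so damage on that scale would show there too. Symmetrical vehicle wings would dispose of that explanation.

Drug could also reach the opposite wing, but the tiny local dose should be greatly diluted, and any effect there would make you underestimate the shortening. Comparing those wings with the vehicle group will reveal it.

The step your controls cannot see is the inference from short cartilage to damaged vessels. Sorafenib inhibits VEGF and PDGF receptors, but also RAF, which relays FGF signals from the apical ridge. Either route could reduce growth, and a skeleton examined a week later cannot separate them. Resemblance to CPS49 would be supportive without settling it. I favour the vascular route because sorafenib generally blocks VEGF receptor signalling more readily than normal RAF signalling in cells, although your tissue concentration is unknown.

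I would explain the result as a real reduction in limb growth with patterning preserved. Most likely, temporary restriction of the vascular supply reduces mesenchymal proliferation or survival, leaving fewer cells to build each element, while enough ridge and polarising activity persists to specify them all. To present that mechanism as demonstrated, examine additional buds over the first few hours to a day, asking whether vessel loss precedes changes in mesenchymal phospho-ERK, proliferation and cell death.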